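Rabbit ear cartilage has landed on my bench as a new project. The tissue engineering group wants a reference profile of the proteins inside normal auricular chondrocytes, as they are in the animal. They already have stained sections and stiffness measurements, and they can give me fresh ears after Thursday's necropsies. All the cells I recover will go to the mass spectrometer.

Live cells would spend the digestion adapting, and that response would become our reference. Speed and translation blockers wouldn't halt signaling or protein breakdown. Nothing has to survive, so I'll give the fresh pieces 2 hours in 0.1% paraformaldehyde at 4°C, wash them, and only afterward use pronase and collagenase. Joint cartilage treated this lightly still gives up its cells and about 7,000 quantifiable proteins. Elastic cartilage may behave differently, so I'll first compare halves fixed before and after digestion, looking for good recovery and much lower HMOX1 with early fixation.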